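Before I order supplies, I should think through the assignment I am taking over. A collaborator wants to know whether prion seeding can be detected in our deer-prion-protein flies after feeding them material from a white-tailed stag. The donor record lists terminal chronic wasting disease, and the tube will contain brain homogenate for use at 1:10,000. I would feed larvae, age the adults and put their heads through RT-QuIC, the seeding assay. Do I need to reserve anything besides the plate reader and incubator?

I should book the plate reader and use head RT-QuIC as planned. The situation that calls for more is feeding these flies blood from infected white-tailed deer. Then they lose their climbing ability sooner and die earlier with no seeding detectable in their heads, and I would have to score behaviour and survival.

My tube holds brain from a terminal animal. For that material in deer-prion-protein flies, head testing works down to about one part in ten billion. Brain diluted further can harm flies without seeding, but one part in ten thousand is around a million times more concentrated than that limit.

So I will add the homogenate to food containing third-instar larvae, with the normal buffer, uninfected-brain and non-transgenic controls. Emerging adults go onto clean food at 25 °C, and I will collect heads at 40 days and score the plate by our standard threshold. The incubator and reader are all I need to reserve.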